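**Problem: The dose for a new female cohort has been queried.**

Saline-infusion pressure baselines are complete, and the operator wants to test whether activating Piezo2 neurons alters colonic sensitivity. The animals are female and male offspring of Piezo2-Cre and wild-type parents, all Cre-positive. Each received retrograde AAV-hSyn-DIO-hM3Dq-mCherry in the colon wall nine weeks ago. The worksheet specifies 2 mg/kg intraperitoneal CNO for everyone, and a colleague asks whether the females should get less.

**Action:** Keep the listed dose. CNO causes respiratory distress or death in females that inherit hM3Dq and express it across the Piezo2 lineage, and smaller or intrathecal doses have not solved that. These mice have a wild-type parent and no hM3Dq allele, so their receptor comes only from the colonic injection. Give 2 mg/kg and repeat the recording within one to two hours. Observe the first females carefully, since experience with this preparation is limited. Verify ganglion mCherry afterward and analyze each sex separately. If only males respond, that alone does not justify more CNO.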